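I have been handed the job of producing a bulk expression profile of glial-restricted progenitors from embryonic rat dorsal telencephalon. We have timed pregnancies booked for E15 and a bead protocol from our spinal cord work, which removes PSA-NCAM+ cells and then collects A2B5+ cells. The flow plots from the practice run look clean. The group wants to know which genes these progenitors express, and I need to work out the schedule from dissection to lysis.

The tissue is dorsal telencephalon, where postmitotic neurons are also A2B5+/PSA-NCAM−. I should expect roughly four fifths of my selected cells to be neurons, so same-day lysis would mostly profile them. Another column would keep them and still give me lovely plots.

What I can use is their weaker attachment and poor survival in progenitor medium. I will plate the selected cells on fibronectin/laminin in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF at 37°C. I need about seven days and two passages, discarding whatever floats. Serum is out because it induces astrocytes, and swapping bFGF for PDGF-AA would keep the neurons and lose my progenitors.

The evidence behind this is narrow, so I will stain for βIII-tubulin after sorting and again in a sister culture before lysis. I want no positives among 300 cells, and will consider another passage otherwise. All replicates get the same schedule. I must call the samples culture-expanded, since I cannot assume their transcriptome stays unchanged for a week.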